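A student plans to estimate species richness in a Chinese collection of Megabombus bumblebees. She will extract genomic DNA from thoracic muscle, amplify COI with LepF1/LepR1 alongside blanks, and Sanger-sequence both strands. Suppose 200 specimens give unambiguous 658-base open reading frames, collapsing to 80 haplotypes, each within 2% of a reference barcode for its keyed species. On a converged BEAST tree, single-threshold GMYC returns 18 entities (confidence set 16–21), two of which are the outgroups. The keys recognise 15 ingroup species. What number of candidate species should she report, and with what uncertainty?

A COI molecule in this study begins in flight muscle packed with mitochondria. After the bee dies, nucleases attack it until drying or preservative stops them, and slower damage accumulates during storage and handling. Broken copies mostly fail to amplify, while scattered base lesions are outvoted by intact templates. Clean, full-length reads on both strands indicate that the sequence reached measurement essentially as it was in the living bee.

On extraction and transfer into PCR, the molecule meets competitors, including nuclear pseudogenes and any Wolbachia DNA. To add a false species, one would have to dominate the reaction and be divergent enough to form its own entity. Bacterial sequence would lie far outside 2% of a bumblebee barcode, and old pseudogenes would tend to show stops, frameshifts or mixed peaks. A very recent nuclear copy could pass, but would usually cluster with its source species. Substantial inflation is therefore unlikely.

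The molecule also carries only maternal history, so an isolated population can look like a separate species to GMYC. That could plausibly account for an entity or so. However, 80 haplotypes provide roughly five per keyed species, giving the model within-species branching to work with, and the result sits close to the morphological count. Nothing suggests serious oversplitting. The remaining adjustment is to remove the two outgroups, which should stay separate across the plausible thresholds, from both the estimate and its limits.

She should report 16 candidate ingroup species, with a GMYC confidence set of 14–19, conditional on this COI tree and the single-threshold model. That range includes the 15 species recognised by the keys, so the two counts are compatible. The net excess of one is a candidate for morphological and nuclear follow-up, and does not yet establish an additional species.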